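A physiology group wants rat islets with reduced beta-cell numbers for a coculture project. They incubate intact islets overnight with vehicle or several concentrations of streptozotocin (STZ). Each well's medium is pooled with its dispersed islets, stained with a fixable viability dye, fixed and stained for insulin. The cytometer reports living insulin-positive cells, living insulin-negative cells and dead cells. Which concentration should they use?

Uptake through GLUT2 suggests that only beta cells will die. Yet in intact mouse islets over 16 hours, expect selective loss near 1 mM and almost complete killing at 1.5 mM. That guidance comes from one laboratory and sets no rat threshold, so both survivals must be treated as unknown.

Suppose N recovered cells would, in vehicle, include fractions b₀ of living beta cells and n₀ of living non-beta cells. Treatment spares proportions Sβ and Sn, leaving Nb₀Sβ and Nn₀Sn alive.

Dividing by living cells alone hides shared death, because halving both survivals leaves the composition unchanged. Dying cells can also lose their markers, making their type unreliable.

Divide instead by all N cells, including the dead. The treated fractions are b = b₀Sβ and n = n₀Sn, which gives:

Sβ = b/b₀ and Sn = n/n₀.

This assumes similar recovery between wells, which counting beads can check, and that living beta cells still stain for insulin.

Choose a concentration at which Sβ falls while Sn stays near one. If both fall, go lower.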